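Does dividing by a reference always improve a result? To estimate liver iron by MRI, radiologists often divide liver brightness by that of nearby muscle. With one steady scanner and rapid pulses, liver alone can be more precise, possibly because muscle gives a feeble, fluctuating signal. A reference is a second measurement, and its faults enter the answer.

Try the following exercise.

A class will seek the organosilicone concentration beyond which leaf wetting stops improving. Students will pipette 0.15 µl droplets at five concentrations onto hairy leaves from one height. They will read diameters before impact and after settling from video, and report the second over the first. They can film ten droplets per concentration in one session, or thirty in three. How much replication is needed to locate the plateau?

The solution starts with the reference, since replication helps only if its faults are random. Settled diameter stands for the liver, and pre-impact diameter for the muscle. The match is imperfect, however. Muscle adds scatter, which averaging reduces, whereas the droplet's error has a direction. Air bubbles, more frequent in pipetted droplets at high surfactant concentrations, enlarge the image without supplying liquid. An air fraction φ multiplies the score by (1 − φ)^(1/3). Thirty droplets could simply put tighter error bars around a false plateau, or a downturn where coverage is still rising.

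The class should therefore fix the measure first. Keep liquid volume equal, record settled area from above at a common time, and normalise, if at all, by the volume-derived diameter of 0.660 mm. Use the first session to note bubbles and estimate the variation in area between leaves. Then choose enough replicates to resolve the smallest worthwhile gain in area per concentration step, allowing spares so that the comparison can be repeated with bubble-free droplets.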